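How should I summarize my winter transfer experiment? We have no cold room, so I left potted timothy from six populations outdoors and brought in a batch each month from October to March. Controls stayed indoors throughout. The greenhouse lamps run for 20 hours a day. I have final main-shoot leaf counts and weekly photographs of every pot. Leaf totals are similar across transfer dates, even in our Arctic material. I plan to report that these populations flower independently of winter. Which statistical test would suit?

No test on those counts can support that conclusion. Whether it is chilled outdoors or in a cabinet, timothy can head weeks sooner with hardly any change in leaf total. Even plants that never flower may have few leaves. Your populations' requirements are still undetermined.

Look for heads in the photographs, but remember that they only describe behaviour at 20 h. Such long days can substitute for cold in northern types that require it at 16 h. I would run next winter's transfers this way.

1. Raise vegetative plants, adding known northern and southern accessions. Keep unchilled controls of comparable size for each transfer.
2. Log pot temperatures. Outdoor exposure is uneven and your batches enter warmth in different seasons, so durations will be approximate. If you can borrow a chamber, give 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days, all finishing together.
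3. Grow the plants on at 15–20 °C under 16 h days. Keep 20 h only as an extra treatment.
4. Follow each batch for about 100 days. Report heading dates, the proportion heading and the number that never head.
5. Score tillers as vegetative, elongating or generative. An elongating tiller has nodes you can feel but a vegetative apex, which is common in unchilled northern plants. Slit open any you are unsure about.
6. Work out the percentage generative for main and side tillers separately, because main tillers are satisfied by less cold.
7. Call a population cold-requiring at 16 h if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if controls head just as quickly and fully. Saturation is where further cold improves neither heading date nor the generative percentages.

If nothing heads, retry with longer days. This advice has a small greenhouse evidence base, and runs can disagree, so confirm that your references separate and repeat before publishing.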